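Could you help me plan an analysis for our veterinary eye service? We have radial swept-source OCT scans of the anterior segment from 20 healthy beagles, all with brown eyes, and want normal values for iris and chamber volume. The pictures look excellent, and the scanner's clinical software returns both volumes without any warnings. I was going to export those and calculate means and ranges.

Check the outlines before exporting. Pigment hides the iris root and the pupil edge fades into the lens, so software can drop tissue from excellent pictures. In people, expect an iris shortfall approaching a tenth, with little effect on the chamber. That figure may not hold for dogs.

Choose a varied subset and redraw every slice, reaching the ciliary body junction and pupil margin. Have a colleague verify the borders, then recompute. Use the corrected-minus-automatic differences as your canine offset if they are consistent, and otherwise correct every eye.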